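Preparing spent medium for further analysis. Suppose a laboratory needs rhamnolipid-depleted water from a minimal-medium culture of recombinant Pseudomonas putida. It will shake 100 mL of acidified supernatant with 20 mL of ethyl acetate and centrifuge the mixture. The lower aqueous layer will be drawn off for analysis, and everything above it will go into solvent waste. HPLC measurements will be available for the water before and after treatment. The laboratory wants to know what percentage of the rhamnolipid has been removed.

Comparing the water before and after treatment answers this question. Extractions of this kind do mislead when the aim is to collect rhamnolipid. Nearly all of it leaves the acidic water, but a third to three quarters does not arrive in the clear solvent, so removal cannot be reported as recovery. Here, however, only the water is kept. The solvent and the interphase, which is the layer between the liquids, are discarded together. How the rhamnolipid is divided between them has no bearing on the result.

The usual procedure is as follows.

1. Save a sample of the cell-free supernatant, and measure the volume that will be treated.

2. Acidify it as usual. Removal from the water is nearly complete at pH 1, 3 or 6. Acidification does matter, because at pH 8 about a quarter remains in the water and no clear solvent layer separates.

3. Add 20 mL of ethyl acetate to the 100 mL of supernatant. Shake for 30 minutes at 250 rpm and room temperature.

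4. Centrifuge, then draw off the lower layer without carrying over any interphase. Measure the aqueous volume, including any left behind to avoid the boundary. It may differ from the starting volume because ethyl acetate dissolves in water.

5. Measure rhamnolipid in the starting sample and the treated water by HPLC, allowing for any dilution. Multiply each concentration by its corresponding volume to obtain a mass.

6. Calculate percentage removal as 100 × (1 − final aqueous mass ÷ starting mass). If the final concentration is below the quantification limit, use that limit to state a minimum removal.

There is no need to assay the discarded layers or to adjust conditions for a better solvent yield. The laboratory should proceed as planned and report the percentage removed from its measurements of the water.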